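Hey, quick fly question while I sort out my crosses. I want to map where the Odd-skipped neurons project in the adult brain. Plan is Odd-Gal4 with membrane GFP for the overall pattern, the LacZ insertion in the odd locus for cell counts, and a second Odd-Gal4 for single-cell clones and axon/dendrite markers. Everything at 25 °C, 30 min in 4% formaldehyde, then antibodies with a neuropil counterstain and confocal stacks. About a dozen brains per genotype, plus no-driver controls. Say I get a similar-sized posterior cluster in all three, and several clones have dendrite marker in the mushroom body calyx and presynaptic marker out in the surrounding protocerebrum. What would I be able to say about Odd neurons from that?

The obvious reading is that Odd neurons form a posterior cluster, and at least some receive input in the calyx and send output to the surrounding protocerebrum.

What could undo that is the reporters marking cells that don't really express odd, since any one Gal4 can add or miss neurons. But you'd have two drivers and a LacZ insertion in the locus itself, all giving a similar-sized cluster in the same place. For that to mislead you, separate reporters would have to make much the same mistake, which is unlikely. A few extra or missing cells would nudge the count without changing the anatomy of clones from that cluster, and your no-driver controls cover leaky reporter expression.

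So the straightforward reading holds. Give the cluster's position and LacZ cell count, and say that it includes neurons with dendrites in the calyx and presynaptic terminals in the nearby protocerebrum. That makes them mushroom body extrinsic neurons, anatomically placed to carry information out of the calyx.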